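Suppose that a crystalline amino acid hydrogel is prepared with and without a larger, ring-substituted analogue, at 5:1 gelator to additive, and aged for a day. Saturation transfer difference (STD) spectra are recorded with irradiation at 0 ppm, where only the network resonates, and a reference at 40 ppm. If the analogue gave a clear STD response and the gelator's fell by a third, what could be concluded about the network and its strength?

Model answer: Direct irradiation of the dissolved molecules is not a concern, since neither resonates at 0 ppm.

The difficulty is that the observed molecule is also the material of the thing it binds. Inferring displacement requires a limited stock of sites. When an assembly trades its own units with solution, its amount, composition and exchange rate can all change, and each affects the signal.

Here the analogue's response shows that it contacts the fibres and returns to solution. The gelator's decline might reflect a larger free pool, but it can also accompany co-assembly, probably because tighter binding slows release. Answering "it displaces gelator and weakens the gel" could therefore mistake reinforcement for damage.

Contact is established, but strength is not, because gelator STD can decline in stiffer, unaltered and softer gels. The analogue's size and exchange do not rule out incorporation.

Two further measurements are required. Dissolved gelator should be quantified by fully relaxed proton NMR against a coaxial standard, after intensities level off, and compared with a control of matched gelator concentration. Rigid analogue should be sought by carbon-13 cross-polarisation magic angle spinning (CP/MAS) on undried gel. Broad analogue peaks would support incorporation, with stiffening plausible if more gelator is also solid. Sharp peaks matching the pure analogue, with extra powder diffraction reflections, would indicate separate crystals. No peaks would suggest surface contact, which may leave stiffness alone. Any claim about strength then needs rheology, with differences near 10% treated as possible noise.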